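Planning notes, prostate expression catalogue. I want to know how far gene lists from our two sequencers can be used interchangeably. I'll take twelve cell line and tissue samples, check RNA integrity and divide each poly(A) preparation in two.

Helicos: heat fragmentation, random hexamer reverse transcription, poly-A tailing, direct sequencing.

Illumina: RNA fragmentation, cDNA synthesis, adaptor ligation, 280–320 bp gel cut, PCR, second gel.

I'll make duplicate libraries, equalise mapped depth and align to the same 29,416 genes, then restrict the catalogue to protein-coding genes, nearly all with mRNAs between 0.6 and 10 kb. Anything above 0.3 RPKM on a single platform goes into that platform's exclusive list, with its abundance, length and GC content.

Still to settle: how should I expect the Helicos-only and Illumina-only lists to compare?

Fragmentation followed by a narrow gel cut was developed for long polyadenylated messages, and it assumes that each transcript is long enough to supply inserts of the selected size. Very short RNAs could therefore be lost from Illumina alone. To explain much of the difference here, however, many catalogue transcripts would have to be near or below the insert size, which is at most about 300 bases. Nearly all are at least twice that, and integrity is checked before splitting. The shortest may be modestly underrepresented, but wholesale exclusion is unlikely.

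The protocol also assumes that rare molecules survive ligation and two gels, then amplify evenly. A human transcriptome, with its wide range of abundance and GC content, meets that assumption less well. Losses and uneven PCR concentrate reads on fewer starting molecules, and equalising mapped depth does not restore the missing diversity. A twofold loss is immaterial at 30 RPKM but decisive at 0.5. Helicos avoids these steps, although its short, error-prone reads can also lend spurious counts to silent paralogues.

Finally, sampling alone moves genes across the threshold. At an illustrative ten million reads, a 2 kb transcript at 0.3 RPKM receives only six. Disagreement between duplicate libraries will show this baseline.

The Helicos-only list should probably be the longer, with both lists dominated by weakly expressed genes near the cutoff. Some enrichment for extreme GC content is plausible among Helicos-only genes, while short length should explain little. The platforms should be largely interchangeable for detecting moderately and highly expressed genes, but not for presence or absence near 0.3 RPKM.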